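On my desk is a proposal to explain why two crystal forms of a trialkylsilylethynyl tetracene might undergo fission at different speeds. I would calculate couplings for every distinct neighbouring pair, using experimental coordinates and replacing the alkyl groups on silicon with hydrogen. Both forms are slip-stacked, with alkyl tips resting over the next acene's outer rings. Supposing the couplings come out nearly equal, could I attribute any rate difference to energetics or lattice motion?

Choosing the wrong pair is the obvious objection, but I'd be covering all the distinct neighbours.

What bothers me is that I'd be ruling out a difference in interaction after erasing part of the interface. Bulky groups are easy to regard as mere spacers, whose work is finished once the coordinates are fixed. But anything close to a partner's active orbitals may affect the coupling directly, however little it changes the absorption spectrum.

The alkyl tips are in just such a position. I know that perylenediimide chains lying over a neighbouring core can change fission couplings by up to about twofold at fixed packing, with the contacts as the probable cause. I can't transfer that size to tetracene, or predict a sign. Still, two equal trimmed values could hide unequal real ones, and I might invent a vibrational explanation for something my model had deleted.

Equality would thus tell me only about the stripped dimers. To say more, I need to keep the side groups through the atoms that overlie the partner. Ethyl is the minimum for those imide chains, but here the contacts are at the tips, so the contacting alkyl groups must stay whole, in their crystal orientations. Methyl on silicon would lose them too. For each pair with contacts, I'll compare my reduced model's coupling with the fully substituted one at a level I can afford, restoring more atoms if they differ. I'll turn to other explanations only if the validated couplings, squared and with their truncation error allowed for, are too similar to account for the rates.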